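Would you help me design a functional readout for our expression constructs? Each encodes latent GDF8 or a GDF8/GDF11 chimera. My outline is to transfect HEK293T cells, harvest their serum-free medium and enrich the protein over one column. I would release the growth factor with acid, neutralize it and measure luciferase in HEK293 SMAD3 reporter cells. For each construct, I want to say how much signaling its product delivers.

The customary calculation is activated sample minus untreated sample, and here it gives your protein too much credit. Partially purified, serum-free HEK293T medium stimulates these reporters after acid even when no ligand was expressed. An untreated tube never reveals that contribution.

Add an empty-vector transfection and purify it with identical volumes and fractions. This mock is your most important control. Hold some of it, and some plain buffer, at pH 2.5 with HCl for one hour, then neutralize with NaOH. Plate both alongside untreated mock at your working dilution and read 18–24 hours later.

If all three sit at baseline, accept your sample readings. If the buffer responds, fix the neutralization or exchange the buffer and repeat. If only treated mock responds, test it and your activated samples with and without 100 nM GASP1, a GDF8/GDF11 antagonist that spares the background. Confirm that GASP1 silences a similar dose of pure mature ligand. Expect it to block most of your preparations' signal.

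Keep acid if the remainder cannot alter your conclusions. Otherwise, activate with the protease TLL2, which avoids this background.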